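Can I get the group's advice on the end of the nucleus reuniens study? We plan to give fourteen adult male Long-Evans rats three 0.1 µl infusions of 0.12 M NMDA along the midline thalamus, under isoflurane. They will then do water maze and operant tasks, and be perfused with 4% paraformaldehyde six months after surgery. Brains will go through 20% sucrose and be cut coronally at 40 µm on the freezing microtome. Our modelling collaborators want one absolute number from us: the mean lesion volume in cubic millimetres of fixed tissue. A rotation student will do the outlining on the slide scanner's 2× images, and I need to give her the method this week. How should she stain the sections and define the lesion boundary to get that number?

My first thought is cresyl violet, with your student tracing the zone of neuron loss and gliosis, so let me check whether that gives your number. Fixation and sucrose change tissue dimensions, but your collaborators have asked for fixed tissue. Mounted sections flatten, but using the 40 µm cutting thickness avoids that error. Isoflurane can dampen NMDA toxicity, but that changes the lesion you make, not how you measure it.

An absolute volume also requires her line to sit where the neurons really stop. A consistent bias might be tolerable for ranking rats, but it would pass straight into your collaborators' model, and averaging fourteen brains would not remove it. Cresyl violet stains glia too, and at 2× she would be judging overall texture with little ability to tell the cell types apart. A neuronal marker removes that ambiguity.

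That gives me a reason to prefer NeuN, but it doesn't tell me the direction or size of the error. Those are experimental findings, and the evidence for them is limited. Low-power cresyl violet tracing tends to underestimate these lesions, by half or more after long survival, while NeuN outlines hold up well over six months. Not every laboratory finds the same bias, so check it by having her trace both stains on adjacent sections from your first three brains and examine the borders at high power.

I would give her NeuN immunostaining with a diaminobenzidine readout on every fourth section, from a random start. She should outline all the tissue that has lost its labelled neurons, including gliosis, on coded images. Each rat's volume is the summed area times 0.16 mm, and you report the mean with its confidence interval as fixed tissue at six months.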